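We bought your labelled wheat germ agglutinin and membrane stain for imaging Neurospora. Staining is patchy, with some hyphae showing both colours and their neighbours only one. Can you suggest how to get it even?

The most likely cause is that the two stains are reaching the hyphae unevenly, especially if you are adding them to a colony on agar. Some variation is also biological. Wheat germ agglutinin (WGA) binds only exposed chitin, which other wall layers can mask, so neighbouring hyphae can differ even when staining is working well.

Assuming you are imaging live cells with an FM-type membrane dye, I would try the following.

1. Use young material, either germlings grown for four to six hours or the edge of an overnight colony. Avoid aerial hyphae, which repel water.
2. Spin the WGA stock briefly to remove aggregates. Prepare both stains in the same liquid medium, starting at about 10 µg/ml WGA and 5 µM membrane dye.
3. Place 50 µl on a coverslip and lower the agar block onto it, hyphae down, without trapping bubbles. Germlings can be stained in suspension, which usually gives the most even result.
4. Leave for 10 to 15 minutes in the dark at growth temperature. If the background is high, rinse with medium containing only the membrane dye, since FM dyes wash out.
5. Take a short z-stack, so that hyphae at different depths are compared fairly.

If it is still patchy, check the odd hyphae in brightfield. Those with WGA alone that look empty or have no cytoplasmic movement are probably dead, while a very bright interior with the membrane dye suggests damage. Cut larger blocks, allow 20 to 30 minutes for recovery and image away from the edges.

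Healthy hyphae with only the membrane stain probably have masked chitin. Try 25 to 50 µg/ml WGA, or, if you simply need a uniform wall outline, use Calcofluor White at 1 to 5 µg/ml just before imaging.

Please also try each stain alone. If both are even separately, apply WGA first, rinse, and add the membrane dye. If either fails on young germlings, send us the product names, lot numbers and an image of each channel so we can investigate.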